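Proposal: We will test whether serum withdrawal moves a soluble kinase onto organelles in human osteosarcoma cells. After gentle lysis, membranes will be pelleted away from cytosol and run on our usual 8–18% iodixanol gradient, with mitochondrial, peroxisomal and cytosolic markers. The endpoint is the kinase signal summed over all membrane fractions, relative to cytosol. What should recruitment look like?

Review: Several compartments are being sorted by a single property, and any that are alike in it will travel together. That can happen to mitochondria and peroxisomes on this density gradient, although laboratories differ. Finely stepped pelleting can distinguish them better, probably by size, and anyone assigning a protein to one of them should check both markers first.

For that overlap to mislead, however, the conclusion must depend on which organelle carries the protein. Your endpoint adds the membrane fractions together, and the total is the same whether the bands coincide or lie far apart.

Run the gradient as proposed. Your marker blots may show the two organelles peaking together, at no cost to this question. If the kinase is recruited and stays bound during preparation, expect its summed membrane signal to rise relative to cytosol.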